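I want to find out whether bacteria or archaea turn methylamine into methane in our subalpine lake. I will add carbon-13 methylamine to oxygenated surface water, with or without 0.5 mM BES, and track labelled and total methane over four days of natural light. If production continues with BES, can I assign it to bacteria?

Not on that alone. In such water BES raises net methane production about a third of the time, and nobody is sure why. An unchanged rate could therefore hide inhibited archaea. Measure mcrA and methanogen 16S rRNA genes and transcripts at both the start and the end, since early expression can fade. If production climbs with BES, do not calculate an archaeal share by difference. If it drops and the markers are expressed, count archaea as contributors. Favour bacteria when labelled methane forms while those markers remain absent throughout.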